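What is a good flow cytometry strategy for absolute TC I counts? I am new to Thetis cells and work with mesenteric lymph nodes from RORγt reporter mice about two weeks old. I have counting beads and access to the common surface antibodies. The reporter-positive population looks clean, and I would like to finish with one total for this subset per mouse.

Define TC I as lineage-negative, MHCII-high, NCAM1+ cells, whatever their reporter signal. Their RORγt expression is so weak that your clean population probably holds only half or slightly more of them. Fate mapping with RORγt-Cre recovers few of the remainder, and an antibody is unlikely to help with so little protein.

Within live, single CD45+ events, exclude TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C positives, plus Siglec-F-high cells. Continue through CXCR6−, MHCII-high and finally NCAM1+, placing that last cutoff with a fluorescence-minus-one control.

Your total is final-gate events × (beads added ÷ beads acquired) ÷ proportion of sample stained.

For each mouse, also state the percentages above and below a reporter threshold set on a non-reporter animal. If almost everything is above it, you have probably left an RORγt gate in the tree. Resist just doubling a reporter-based number, as expression can change independently of abundance.

The evidence covers only one reporter in two-week mesenteric nodes. Elsewhere, verify the reporter-negative cells, ideally by sorting and sequencing.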